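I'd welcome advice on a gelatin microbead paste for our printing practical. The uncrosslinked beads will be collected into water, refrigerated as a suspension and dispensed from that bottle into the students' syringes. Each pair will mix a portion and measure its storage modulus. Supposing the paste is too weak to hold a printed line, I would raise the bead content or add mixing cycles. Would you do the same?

Yes, I would. I would hesitate only over a powder, because high-vacuum drying can make gelatin beads slow to take up water, so a sound recipe looks weak just after mixing. Yours are never dried and will reach the syringes already hydrated, which means that weakness does point to the recipe or the mixing.

Have everyone resuspend the stock, remove trapped air and count cycles at the same pace and temperature. Then adjust bead content and cycle count one at a time, and adopt the combination that holds a line.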